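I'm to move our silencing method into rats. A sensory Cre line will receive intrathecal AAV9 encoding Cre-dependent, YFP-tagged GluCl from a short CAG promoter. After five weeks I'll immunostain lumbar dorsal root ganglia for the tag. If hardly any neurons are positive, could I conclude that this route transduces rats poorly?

That would be inferring failed delivery from unseen product. Whenever each recipient makes only a little, successful delivery can look the same as none.

In mouse ganglia, intrathecally delivered GluCl can be too faint to count even with antibodies, probably because a channel-bound tag accumulates poorly. For rats that's only a suspicion, but my construct is the same, and I could discard a usable route.

I'll take my counts from amplified in situ hybridisation for the tag mRNA, scoring about 300 neurons per rat. The threshold will be the mean plus two standard deviations from negative-control probe sections, and injected Cre-negative rats will measure leak. To settle the suspicion, I'll pilot the antibody on neighbouring sections. If it's adequate, it should show clearly separate positives and agree with hybridisation. Otherwise I'll use only the mRNA counts.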